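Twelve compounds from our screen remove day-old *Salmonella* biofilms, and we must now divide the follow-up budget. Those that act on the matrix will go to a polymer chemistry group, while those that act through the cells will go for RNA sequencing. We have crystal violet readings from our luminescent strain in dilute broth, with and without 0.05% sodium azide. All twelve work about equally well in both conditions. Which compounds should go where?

The allocation depends on what those readings can separate. As a rough model, write biomass loss as L = D + aC, where D is direct action, C is the full cellular response, and a is the fraction of activity remaining. Adding azide reduces loss by (1 − a)C.

Equal losses therefore mean either that C is zero or that a is near one. Preservative azide leaves biofilms responsive, so these data cannot assign any compound.

To drive a toward zero, titrate 0.5–10% (w/v) azide on established films, measuring light every 15 minutes. Use the smallest exposure giving sustained background, probably around 6% for 2 hours. That value is thinly supported, and light only approximates metabolic activity. Weigh this potentially lethal salt in a hood and remove it before acidic staining steps.

After pretreatment, measure L = 1 − compound absorbance / matched vehicle absorbance, using blank-corrected values. Maintaining azide estimates D, provided azide alone preserves biomass. Washing it out estimates D + C.

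Send compounds that work only after washout for sequencing, and those that work in dark wells to the chemists. Recheck any that fail both ways.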